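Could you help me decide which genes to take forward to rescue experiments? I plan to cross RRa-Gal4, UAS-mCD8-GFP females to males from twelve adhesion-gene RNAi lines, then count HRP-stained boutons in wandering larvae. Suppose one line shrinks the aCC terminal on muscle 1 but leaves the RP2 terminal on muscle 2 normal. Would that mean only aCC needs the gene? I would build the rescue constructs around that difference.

That result would not show that RP2 can do without the gene, because your cross may barely target it. The offspring inherit one driver-GFP chromosome, which in third instars labels essentially aCC alone. RP2 appears with two.

1. Check your own line, as labs get differing results. Grow one-copy and two-copy larvae alongside each other, stain for GFP and HRP, and tally RP2-positive hemisegments under the same imaging conditions.
2. For each candidate, measure knockdown in RP2 itself in the final genotype, for example by antibody staining. Absent GFP doesn't exclude weak RNAi expression, or expression earlier in development.
3. If the protein persists, try the RNAi with two driver copies first. Measure knockdown again, since the extra chromosome may improve only visibility.
4. Compare each genotype with controls of equal driver and reporter dosage. For muscle 1, your present cross and a driver × w1118 control are sufficient.

Go ahead with rescue of the aCC defects, and call a gene selective only when RP2 stays normal despite confirmed knockdown.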